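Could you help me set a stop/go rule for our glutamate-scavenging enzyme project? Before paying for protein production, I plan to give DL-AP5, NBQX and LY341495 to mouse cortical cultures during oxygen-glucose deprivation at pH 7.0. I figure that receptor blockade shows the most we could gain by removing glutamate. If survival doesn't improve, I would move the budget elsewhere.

Blockade does not set that ceiling. Glutamate directly strengthens currents through ASIC1a, a proton-gated channel, and your antagonists leave this untouched. Moreover, in your type of culture at pH 7.0, even the D-AP5 version of the cocktail raises extracellular glutamate severalfold and increases ASIC1a-dependent death. Your rule could cancel a useful project.

1. Switch to 50 µM pure D-AP5, with NBQX and LY341495 at 10 µM each. The racemate's L-isomer potentiates ASIC1a in transfected cells, so it could also distort survival.
2. Adjust the drug-containing media to within 0.02 pH units of their controls.
3. Deprive cultures for 1 h at pH 7.4 and 7.0, with and without blockers.
4. Repeat those groups in Asic1a-knockout neurons or with 100 ng/ml PcTX-1. Knockout largely prevents the cocktail's extra damage, and PcTX-1 suppresses injury.
5. Collect live/dead counts, LDH and medium glutamate.

High glutamate alone would not justify full production, since it may be either a cause of death or leakage from it. If blockers fail but the ASIC1a control protects, fund a small enzyme batch and test glutamate removal directly.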